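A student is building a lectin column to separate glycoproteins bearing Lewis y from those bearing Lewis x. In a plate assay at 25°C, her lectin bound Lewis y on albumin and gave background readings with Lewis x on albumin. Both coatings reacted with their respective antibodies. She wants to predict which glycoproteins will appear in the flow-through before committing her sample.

1. What is the usual prediction, and why is it unsafe?

Most would expect Lewis x to flow through. However, a glycan that fails on one carrier may bind elsewhere, and antibody reactivity cannot guarantee lectin access.

2. What should she run first?

She should test both glycans on polyacrylamide and albumin, with carrier-only blanks, at 25°C and 4°C, then check characterized natural glycoproteins.

3. Which outcome supports her separation?

Lewis x must remain negative in every condition while Lewis y binds and controls work. Specific Lewis x binding on either carrier means the column might retain both populations.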